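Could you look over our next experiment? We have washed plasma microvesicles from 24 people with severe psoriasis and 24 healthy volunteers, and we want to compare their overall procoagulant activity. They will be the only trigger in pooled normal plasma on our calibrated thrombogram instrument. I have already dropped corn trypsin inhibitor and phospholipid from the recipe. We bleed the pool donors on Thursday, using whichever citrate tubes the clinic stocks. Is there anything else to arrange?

Yes, order inhibitory antibodies against human tissue factor pathway inhibitor (TFPI). Both omissions are right, but plasma TFPI will still restrain weak vesicles. Many volunteers' curves may never finish, leaving no endogenous thrombin potential, inflated peaks and poor duplicates.

For Thursday, get low-contact-activation tubes, such as Sarstedt Monovette 0.106 M citrate, so that the plasma stays quiet without vesicles. The evidence on tubes is less direct, so test any substitute. Discard each donor's first tube, spin at 2,000 g for 15 minutes at room temperature, pool, spin again and freeze at −80°C.

On assay day, give the thawed plasma 15 minutes at 37°C with antibody, titrating from a starting point of 100 µg/mL. Mix 70 µL with 10 µL vesicles and 20 µL Tris-buffered saline containing 0.5% albumin. Use treated plasma for calibrators too. Warm for 10 minutes, add calcium and substrate, and read for 90 minutes.

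Once treated blanks stay flat and volunteers' curves finish, run the full set and compare peak thrombin.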